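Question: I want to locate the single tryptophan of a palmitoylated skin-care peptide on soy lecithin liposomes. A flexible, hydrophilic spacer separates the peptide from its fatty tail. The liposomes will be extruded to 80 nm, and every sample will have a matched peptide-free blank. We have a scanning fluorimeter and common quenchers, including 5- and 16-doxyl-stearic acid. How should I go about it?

Best answer: Most people would worry first about scattered light, but small liposomes and matched blanks should keep that manageable.

What matters more is that two of your possible depth markers can bend. When a reporter moves about on its tether, contact with it says little about where the meeting happened.

With PEG-linked, lipid-anchored peptides in POPC, a water-exposed tryptophan can be quenched by 16-doxyl and untouched by 5-doxyl, probably because the deeper label curls back to the surface. That is only a suspicion for your lecithin system, but it could lead you to report an exposed residue as sheltered in the oily core.

So build the experiment around access to water. Excite at 290 nm, titrate acrylamide with and without liposomes, and fit I₀/I = 1 + Ksv[Q], where I₀/I is unquenched over quenched intensity and [Q] is acrylamide concentration. Repeat with untagged peptide, since the constant Ksv can fall even without binding. Record spectra, and establish binding separately with di-8-ANEPPS-labelled liposomes. Claim burial only if Ksv drops sharply and the emission shifts blue. Bound peptide that remains accessible and emits near 350 nm has a surface tryptophan. If you also get quenching from 16-doxyl alone, calculate no depth from it.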